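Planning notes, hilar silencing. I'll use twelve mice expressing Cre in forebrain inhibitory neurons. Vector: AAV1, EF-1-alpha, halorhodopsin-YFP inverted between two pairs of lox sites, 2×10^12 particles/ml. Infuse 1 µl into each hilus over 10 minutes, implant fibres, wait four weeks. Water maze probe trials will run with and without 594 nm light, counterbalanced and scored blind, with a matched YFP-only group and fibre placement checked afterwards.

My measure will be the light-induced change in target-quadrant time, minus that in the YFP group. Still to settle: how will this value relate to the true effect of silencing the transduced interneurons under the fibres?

The value should approximate the true effect of silencing those interneurons, with sampling noise but no substantial bias in either direction.

The within-mouse comparison removes stable differences in ability, and counterbalancing spreads extinction across the light and dark probes. Subtracting the YFP group's change removes effects of the light itself, including warming and visual distraction.

That subtraction would not remove halorhodopsin expression in Cre-negative cells, so could leak matter? Double-floxed inverted vectors can leak slightly, through rare recombination during production or weak transcription of the inverted sequence. To change the result, enough granule or mossy cells would need enough pump to suppress their firing. Halorhodopsin moves only one chloride ion per photocycle and needs abundant membrane expression to silence a neuron. At about 2×10^9 particles per side, an ordinary dose, leak should amount to trace expression or a few scattered cells, against strong expression in Cre-positive interneurons. That is too little to move quadrant time measurably.

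Some virus may spread beyond the hilus, but only illuminated cells will be silenced, and those are the population the question concerns. Four weeks allows good expression, and histology will confirm where the tips sat.

I will report the YFP-corrected change, with its confidence interval, as the effect of silencing the transduced interneurons under the fibres.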